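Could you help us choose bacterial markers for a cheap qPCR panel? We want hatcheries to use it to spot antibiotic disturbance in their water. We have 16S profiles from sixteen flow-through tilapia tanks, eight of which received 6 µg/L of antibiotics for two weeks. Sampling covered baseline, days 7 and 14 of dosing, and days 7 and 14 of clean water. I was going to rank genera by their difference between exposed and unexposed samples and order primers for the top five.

Establish which dates show disturbed water before ranking anything. At low doses, water may take two weeks to shift and then resemble controls within a week of washout, although skin stays altered. Three of your four post-dose dates could therefore dilute real markers and favour genera peculiar to certain tanks.

Reserve two tanks per group. In the rest, equalise read depth, calculate Bray–Curtis distances and run PERMANOVA for each date, permuting tanks. Start with the last dosing day. Call a treated set disturbed only if it lies further from same-day controls than controls lie from each other, and further than it did at baseline. Keep exposure history separate, mark control-like washout sets as having no detectable disturbance, and exclude ambiguous sets.

Rank genera using only the confirmed dates and their matching controls. Before ordering primers, check that your candidates shift and return in the reserved tanks.

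The timing evidence is limited, so remeasure it for ponds or recirculating hatcheries. Tell users that a negative panel cannot exclude earlier exposure or altered fish.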